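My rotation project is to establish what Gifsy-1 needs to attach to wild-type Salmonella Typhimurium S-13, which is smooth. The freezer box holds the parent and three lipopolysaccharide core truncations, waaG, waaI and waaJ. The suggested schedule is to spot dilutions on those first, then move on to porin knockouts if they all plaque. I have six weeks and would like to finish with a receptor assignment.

Before I pour plates, I need to consider what these mutants have lost. Each lacks O-antigen as well as part of the core. On smooth S-13, O-antigen holds the tail tip away from outer membrane proteins, so attachment depends on the side fiber binding Gal II, the branch galactose. Without O-antigen, the phage can use OmpC and do without Gal II. Following the schedule would have me dismiss the core and name a protein the wild-type infection does not need.

The strain that matters most is missing from the box. I will delete waaB in the smooth parent to take away Gal II, silver-stain its lipopolysaccharide to make sure the O-antigen ladder survives, and restore waaB on a plasmid. That costs one deletion, one plasmid and a gel, though it won't tell me about main-chain sugars.

Next I need a rough strain with its core intact, made by deleting O-antigen synthesis genes. Comparing the truncations against it will show what core loss itself does.

I also want binding data, even for strains full of plaques. I'll incubate 200 µL of cells at 10^9 CFU/mL with 200 µL of phage at 10^7 PFU/mL for 20 minutes at 37°C, then pellet for 2 minutes at 12,000 rpm and 4°C. Dividing the supernatant titre by that of a tube without cells gives the unbound fraction. Weaker binding would show that the core contributes, but only the smooth branch mutant can make my case for a strict requirement.

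For ompC and any other candidate, I'll build both smooth and rough knockouts. That doubles the work but reveals proteins that count only after O-antigen is gone.

I will start the waaB deletion first. If it stays smooth and resists until complemented, I will assign Gal II as required and do the remaining mapping in smooth cells.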